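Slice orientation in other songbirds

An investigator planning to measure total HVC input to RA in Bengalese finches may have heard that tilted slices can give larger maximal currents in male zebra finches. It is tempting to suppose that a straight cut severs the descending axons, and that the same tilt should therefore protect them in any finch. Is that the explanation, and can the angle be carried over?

In male zebra finches, a straight parasagittal cut may give smaller maximal currents than one tilted by 26°, leading to underestimates of input strength and number. The gain has not been quantified, and its cause is unsettled. Tilting might preserve more axons, or it might merely place more of the tract near the electrodes. Neither account guarantees that the angle suits another species.

The investigator should therefore test it in a few male Bengalese finches of equal age. One hemisphere is sectioned straight, while the other is attached by its dorsal surface to a 26° ramp, with side and sequence alternated. An identical search locates the best electrode pair in each slice. Several neurons per slice then supply single-fiber currents, taken at 25–75% failures, and maximal currents, which must not grow with a more than threefold stronger stimulus.

Consistently greater maxima alongside similar single-fiber currents show that a plane recruits more inputs, whatever the mechanism. If the tilt offers nothing, its direction is checked before a choice is made. The plane that recruits more is then used for all groups.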